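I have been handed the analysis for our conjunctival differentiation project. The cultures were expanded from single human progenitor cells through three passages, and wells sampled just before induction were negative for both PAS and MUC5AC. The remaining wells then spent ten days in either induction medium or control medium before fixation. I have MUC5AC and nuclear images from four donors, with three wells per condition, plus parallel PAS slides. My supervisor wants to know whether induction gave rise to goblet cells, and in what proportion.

Can I take a positive cell at face value? I would hesitate with a primary explant outgrowth. There, mature goblet cells can come along from the tissue full of mucin and remain stainable after their MUC5AC transcription has stopped. Showing continued production would mean following transcript, full-size protein, storage and secretion against fresh donor epithelium.

These cultures, though, grew from single progenitors over three passages and were negative before induction. They had no donor stores to carry forward. Any MUC5AC inside them was made in the dish, and its appearance is exactly what I am being asked about. Ordinary counting will answer the question.

First, I will have the filenames coded so that I cannot tell which medium I am scoring. I will check that exposure settings match, set the positive threshold using the negative staining controls, and keep it fixed throughout.

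Second, I will choose fields on the same grid in every well. Goblet cells can cluster, and picking attractive fields would inflate the result.

Third, I will count all nuclei and all cells with granular cytoplasmic MUC5AC. Strands of extracellular mucus do not count as cells. The percentage for each well is 100 × positive cells ÷ total nuclei, summed over its fields.

Fourth, I will look at the PAS slides for matching goblet morphology, bearing in mind that PAS also stains glycogen. I will record cells per unit area too, so that I can see whether either medium caused substantial cell loss.

Fifth, I will average the three wells for each donor and condition, then subtract control from induced within each donor. That gives me four independent differences, which I will plot individually with their mean and confidence interval.

If induced wells consistently contain more positive cells with the right morphology, I will report that induction generated goblet cells and give their proportion at day ten. The material I already have is enough.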